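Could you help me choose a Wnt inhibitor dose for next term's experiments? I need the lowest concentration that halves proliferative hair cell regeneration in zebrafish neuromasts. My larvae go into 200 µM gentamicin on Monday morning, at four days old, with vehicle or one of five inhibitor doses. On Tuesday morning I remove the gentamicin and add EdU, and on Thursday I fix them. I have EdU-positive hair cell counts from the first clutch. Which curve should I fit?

Your EdU arrives a full day after damage begins. By then, many precursors have probably finished replicating their DNA, so even vehicle larvae may show no regenerative increase, and your curve could describe normal growth. Repeat with 500 µM EdU in the gentamicin from Monday to Tuesday, then chase without either until Thursday, keeping your inhibitor schedule. Include undamaged siblings given the same pulse, and fit the excess over them only once damaged vehicle larvae clearly show one. Support for this timing problem is limited, so keep one vehicle group on your old schedule as a check.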